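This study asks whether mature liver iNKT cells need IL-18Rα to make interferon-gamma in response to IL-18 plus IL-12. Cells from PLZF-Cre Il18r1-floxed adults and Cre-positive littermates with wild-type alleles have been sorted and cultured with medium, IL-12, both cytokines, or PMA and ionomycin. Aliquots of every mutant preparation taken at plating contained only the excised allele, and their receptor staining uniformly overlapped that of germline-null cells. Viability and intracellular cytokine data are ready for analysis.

A PLZF-Cre comparison can mislead when cells reach the step under study with an intact gene or leftover protein, as happens with CD122 during thymic development. Here that step is stimulation in culture, and both gene and receptor were already absent at plating. We will therefore use a standard comparison of receptor-deficient and control cells.

1. We will code the files to conceal genotype and apply the same gates for live, single iNKT cells throughout. Minimum viability and event counts will be fixed before decoding, and every exclusion will be reported.

2. We will set the interferon-gamma gate using unstimulated and fluorescence-minus-one controls. Replicate wells will be averaged so that each mouse contributes one value per condition.

3. For each mouse, we will subtract the percentage of positive cells with IL-12 alone from the percentage with both cytokines. This difference is the primary outcome, because it isolates the response added by IL-18.

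4. We will compare that outcome between genotypes with a two-sided Welch's t-test. If cultures were run on several days, we will instead fit a linear model containing genotype and day. We will plot every animal and report the mean difference with its 95% confidence interval.

5. We will examine the PMA and ionomycin wells to establish whether mutant cells can make interferon-gamma when surface receptors are bypassed. Viability and staining intensity among positive cells will be reported as secondary outcomes.

Loss of the added response, with a preserved response to PMA and ionomycin, will support a requirement for IL-18Rα in this assay. Poor responses to every stimulus will point to a broader functional defect. If the genotypes respond alike, we will report that result as it stands, using the confidence interval to show how large an effect remains possible. Conclusions will apply to mature liver iNKT cells under these culture conditions.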